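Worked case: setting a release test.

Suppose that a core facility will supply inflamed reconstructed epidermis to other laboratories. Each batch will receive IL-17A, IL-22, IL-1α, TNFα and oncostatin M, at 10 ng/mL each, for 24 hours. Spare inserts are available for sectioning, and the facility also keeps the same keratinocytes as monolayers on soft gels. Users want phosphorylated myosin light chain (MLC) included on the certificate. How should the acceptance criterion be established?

A pass mark encodes an expectation, and here it could be drawn from a culture built differently from the product. Where the structures bearing a marker differ between two preparations, the same stimulus may strengthen it in one and erode it in the other. Similar stiffness offers no assurance against this.

The gel cultures pull on matrix adhesions, whereas the product's upper layers rely on cell-cell junctions. This may be why the mixture elevates phospho-MLC in monolayers, including those on soft gels, but reduces it in stratified epidermis. A criterion requiring an increase would reject properly inflamed batches.

The criterion must therefore be developed on the tissue itself. First, stain untreated inserts for phospho-Ser19 MLC, typically cytoplasmic and strongest basally, and for phospho-Thr18/Ser19 MLC, which outlines spinous and granular cells. Next, treat several independent pilot batches and confirm stimulation by IL-8, CCL20 or IL-36γ induction. Calculate treated/control ratios of background-subtracted intensity, expecting both signals to drop and the outlines to fragment. Set the numerical limits from these pilots, because no general fold change exists and the reversal has been characterised in only one line. Junction disruption and nuclear YAP may be listed as separate features, but both arise in either model and cannot certify raised phosphorylation. If the pilots behave as expected, a passing batch is one with induced inflammatory markers and less phospho-MLC than its untreated control.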